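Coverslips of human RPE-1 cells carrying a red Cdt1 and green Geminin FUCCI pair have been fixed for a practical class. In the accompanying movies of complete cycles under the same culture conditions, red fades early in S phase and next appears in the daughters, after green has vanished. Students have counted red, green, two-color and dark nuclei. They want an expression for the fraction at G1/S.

A fixed sample's two-color count sums every interval in which the reporters overlap:

Two-color count = G1/S cells + two-color G2/M cells.

With axolotl FUCCI, Cdt1 signal returns before division, so separating these terms requires a long EdU pulse. Here, the movies show red returning only after division, once green is gone. The second term is therefore zero, and ordinary scoring applies:

G1/S fraction = two-color nuclei ÷ all nuclei.

Color order varies among constructs and labs' findings are mixed, so check complete-cycle movies again whenever you change lines.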